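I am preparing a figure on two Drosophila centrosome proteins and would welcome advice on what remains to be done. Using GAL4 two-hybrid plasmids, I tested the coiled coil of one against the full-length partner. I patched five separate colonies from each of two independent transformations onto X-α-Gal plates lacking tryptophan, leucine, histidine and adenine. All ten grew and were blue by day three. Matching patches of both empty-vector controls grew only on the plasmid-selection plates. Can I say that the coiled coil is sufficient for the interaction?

Yes, you can say that it is sufficient in this assay, and you can make the figure from the plates you have.

Small samples cause trouble when a real interaction turns on the reporters in only a minority of co-transformants. A handful of picks may then contain no responder, and a binding fragment gets labeled inactive. Guarding against that takes 50–100 individually scored colonies. In your experiment, however, every separately picked colony responded, in both transformations, and your claim rests on no negative fragment. The controls were viable and left the reporters off, so neither construct appears to activate them alone. A larger grid would not change your call.

Photograph the test patches beside both controls, showing the reporter and plasmid-selection plates at the same age. In the legend, give the fragment boundaries, the media and the incubation time, and state that ten of ten colonies from two transformations were positive. Keep the conclusion to sufficiency, since you have not tested whether the coiled coil is required, and avoid treating the color as a measure of affinity.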